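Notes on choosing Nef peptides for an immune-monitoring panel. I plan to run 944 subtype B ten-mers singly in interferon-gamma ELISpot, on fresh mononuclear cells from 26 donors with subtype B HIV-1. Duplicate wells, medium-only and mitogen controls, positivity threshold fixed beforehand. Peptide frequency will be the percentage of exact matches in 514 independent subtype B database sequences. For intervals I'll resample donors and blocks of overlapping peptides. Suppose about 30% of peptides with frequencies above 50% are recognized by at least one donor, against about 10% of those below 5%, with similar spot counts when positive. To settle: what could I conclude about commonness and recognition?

Common peptides would be about three times as likely as rare ones to be recognized in this cohort, with responses of similar size when they occur. Provided that the resampled interval excludes no difference, that supports favouring common peptides for the panel.

Could 514 sequences misclassify them? Sampling error is roughly two percentage points at 50% frequency and one at 5%, far too little to swap the groups. The sequences are independent and match the donors' subtype, and modest regional skew would mostly blur the contrast.

The likely explanation is that donors have more often encountered the common sequences in their own virus, so the association needn't imply greater intrinsic immunogenicity.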